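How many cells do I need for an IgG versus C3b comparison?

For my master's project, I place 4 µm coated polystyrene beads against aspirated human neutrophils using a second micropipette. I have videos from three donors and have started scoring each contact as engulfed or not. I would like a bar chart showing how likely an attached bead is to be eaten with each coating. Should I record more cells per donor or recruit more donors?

You are making every contact yourself. Delivered that way, C3b beads can go in as readily as IgG beads, despite often stalling outside suspended cells. Forced contact is an unproven explanation, but more videos won't remove the bias.

Save those for mechanics. For your chart, shake cells with fluorescent beads coated at equal, subsaturating densities. Chill, then quench outside beads in half of each sample. Measure background-subtracted cytometry means over all neutrophils with quencher (Q) and without (U). Plot each donor's internalized fraction, (Q/U − r)/(1 − r), where r is the share of free-bead signal surviving quenching.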